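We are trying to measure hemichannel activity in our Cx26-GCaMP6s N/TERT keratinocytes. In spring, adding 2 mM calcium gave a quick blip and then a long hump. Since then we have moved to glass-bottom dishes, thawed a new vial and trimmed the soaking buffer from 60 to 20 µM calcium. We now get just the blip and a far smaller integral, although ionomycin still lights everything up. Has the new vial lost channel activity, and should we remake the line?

The drop to 20 µM is the change to suspect. Although it favors hemichannel opening, it can suppress the hump, which may be intracellular amplification and accounts for most of your integral. This effect is not widely tested, so check it on sister dishes from the new vial. Soak them for 15 minutes at room temperature in either 60 or 20 µM, raise calcium to 2 mM, and record for ten minutes. If 60 µM brings back the hump and 100 µM flufenamic acid suppresses the response, keep the line and return to your old buffer.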